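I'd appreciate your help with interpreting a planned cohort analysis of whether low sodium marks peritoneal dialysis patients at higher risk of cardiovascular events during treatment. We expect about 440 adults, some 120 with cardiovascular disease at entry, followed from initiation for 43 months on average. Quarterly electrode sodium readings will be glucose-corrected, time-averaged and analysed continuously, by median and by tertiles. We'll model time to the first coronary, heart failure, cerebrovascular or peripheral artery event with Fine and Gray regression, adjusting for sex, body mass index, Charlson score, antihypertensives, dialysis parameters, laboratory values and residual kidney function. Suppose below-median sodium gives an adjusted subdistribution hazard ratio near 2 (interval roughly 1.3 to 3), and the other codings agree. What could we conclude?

I'll follow the sodium from patient to model. In plasma it is diluted by retained water, and by water that glucose or icodextrin metabolites draw out of cells. Your correction handles glucose but leaves icodextrin's effect of roughly 2 to 3 mmol/L, which icodextrin use among your dialysis covariates would cover. At the electrode, dilution-based methods read slightly high when protein is low, which would tend to hide low sodium in sicker patients. Neither seems likely to manufacture a doubling.

Next, the readings become an average. Values taken after a heart failure admission could be low because of that event, so I would stop averaging at the first event. A few such readings would barely shift a long average, but after an early event they could dominate it. This is the natural way to build the exposure, though it is worth confirming in the code.

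The average then enters a model containing 120 people with previous cardiovascular disease, who might have both lower sodium and more events. Suppose, roughly, that they make up 35% of the low group and 20% of the high group, and have triple the risk. That produces a ratio of only about 1.2, before the Charlson score absorbs part of it. Reaching 2 would require nearly all of them to be in the low group. Their recurrences also belong in your outcome, since you are asking about events during treatment.

I would conclude that lower time-averaged sodium marks patients with a higher cumulative incidence of cardiovascular events on peritoneal dialysis, with about twice the subdistribution hazard after adjustment and allowance for competing events. Agreement across codings shows that this is not an accident of the median cut. It would not show that low sodium causes events or that raising it helps, and a claim about first-ever disease would need the roughly 320 initially unaffected patients analysed separately.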